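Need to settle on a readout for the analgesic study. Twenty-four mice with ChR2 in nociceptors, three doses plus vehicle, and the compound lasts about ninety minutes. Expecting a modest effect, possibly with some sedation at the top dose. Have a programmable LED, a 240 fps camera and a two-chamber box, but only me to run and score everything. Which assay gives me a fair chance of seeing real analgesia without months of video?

Use paw withdrawal probability to brief LED pulses, scored live as yes or no. Find each mouse's intensity for about 70% responses, since stronger light can hide modest analgesia. Give ten 10 ms pulses, a minute apart, before dosing and again at peak effect.

Give every mouse all four treatments, blinded and counterbalanced, with at least three days' washout. Six mice per run makes sixteen runs. Analyze with mixed-effects logistic regression.

Sedation also reduces withdrawals, so follow each test with five minutes of automatically tracked locomotion in your box, or rotarod if available. Trust doses that spare movement, and include a known analgesic in your pilot.

Save high-speed video for spot checks. Real-time place avoidance suits a follow-up on aversiveness, but sedation and learning would confound it here.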